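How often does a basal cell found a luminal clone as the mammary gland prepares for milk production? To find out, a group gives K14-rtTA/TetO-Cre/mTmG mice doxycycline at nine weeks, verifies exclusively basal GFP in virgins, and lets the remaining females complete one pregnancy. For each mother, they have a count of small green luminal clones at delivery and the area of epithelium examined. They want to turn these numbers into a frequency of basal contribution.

Start from what GFP records, which is Cre activity at any time in a cell or its ancestors. A luminal clone can therefore arise in three ways. Let B be the density of clones descended from pulse-labeled basal cells, P the density from luminal cells labeled during the pulse, and L the density from recombination without doxycycline. While clones are sparse, these add:

Induced density = B + P + L.

Equating the raw density with B assumes both other terms vanish. Clean virgins suggest that P is small. They place no limit on L, because this driver can leak in luminal cells once pregnancy begins. L could be the entire count.

Mice of identical genotype, stage and parity that never receive doxycycline have no pulse, so their density estimates L. Divide clones by epithelial area for each mouse, then average within groups:

Induced mean − never-induced mean = B + P.

Thus even an excess only estimates an upper limit on B. Evidence for the leak is limited and qualitative, so L must be measured locally. Until the count is shown to exceed it, read the clones as probable leak.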